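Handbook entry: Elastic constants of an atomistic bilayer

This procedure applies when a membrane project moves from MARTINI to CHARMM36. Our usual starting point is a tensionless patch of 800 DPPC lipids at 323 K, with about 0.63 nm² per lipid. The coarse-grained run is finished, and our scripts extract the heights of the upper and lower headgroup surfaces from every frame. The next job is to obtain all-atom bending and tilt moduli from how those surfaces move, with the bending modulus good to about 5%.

Rebuild the patch with at least about 1,800 lipids before starting production.

1. Set the fitting window for the production force field. The leaflets undulate together only below a decoupling wavevector qd, about 0.82 nm⁻¹ for CHARMM36 DPPC against 1.1 nm⁻¹ in MARTINI. Use q < 0.9qd, initially 0.74 nm⁻¹. Lipid count scales as 1/qd², so this 25% drop nearly doubles the size needed.

2. List the available wavevectors, because the box fixes them regardless of run length. For N total lipids of area a, L = √(Na/2) and q = (2π/L)√(i² + j²), with integer i and j.

3. Require more than three distinct nonzero magnitudes in the window, since there are three unknowns. Our usual patch supplies only 0.40 and 0.56 nm⁻¹. With 1,800 lipids, L is about 24 nm and four qualify. Treat 1,500 as the floor.

4. Budget a long run, because the longest waves relax much more slowly than in MARTINI. Expect 600 to 700 ns to fall somewhat short of 5% precision.

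5. Fourier transform each leaflet's phosphorus surface and calculate C(q) = Re⟨h₊(q)h₋(q)*⟩. This cross-spectrum isolates their shared motion.

6. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] for the bending modulus κ, the tilt modulus κθ and qd together. Fixing qd would pass any error in it to the moduli. Update the window from the fit, and enlarge the box if too few magnitudes remain.

7. Estimate errors by comparing wavevectors of equal magnitude and varying the fitted range. In DPPC, qd lies near √(κθ/κ), so it trades off against κθ.

8. Check against κ ≈ 26 kT and κθ ≈ 60 mN/m. Matching MARTINI is no test of convergence, since its κ is 10–15% higher and its κθ about double.

These sizes rest on limited evidence for one lipid and force field. Refit qd and recount whenever either changes.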